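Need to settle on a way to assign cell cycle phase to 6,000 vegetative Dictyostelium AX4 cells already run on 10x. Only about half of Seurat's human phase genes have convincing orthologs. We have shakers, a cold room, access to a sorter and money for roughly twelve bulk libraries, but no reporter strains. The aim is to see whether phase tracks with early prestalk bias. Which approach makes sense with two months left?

I'd spend the twelve libraries on a cold-synchronised AX4 time course and build your own phase signature from the run-up to the second division. Vegetative Dictyostelium has almost no G1, so both Seurat's categories and sorting by DNA content fit poorly.

Shake cells at about a million per ml at 9.5°C for 14 to 16 hours, using your original medium, then warm quickly to 22°C. A 4°C cold room will need a regulated bath. Pilot this first, looking for a near doubling within about four hours, with a BrdU or EdU peak, and a looser second division near eight. Then freeze hourly pellets for ten hours from two independent releases and sequence six matched times from each (say 3, 5, 6, 7, 8 and 9 hours), submitting by week three.

Define M/S genes at 5 to 7 hours against growing G2 cells at 3. Centring on the sharper first division can reverse the signature, because transcripts peak before visible division, growth genes are already peaking by 3 hours, and cold probably distorts that cycle. Timings may differ in AX4, so check that your single cells' cytokinesis cluster markers peak in the M/S window and ribosomal genes don't.

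Keep genes that rise and fall reproducibly and covary in your single cells. Expect to resolve M/S (including late G2) from growing G2.

Score prestalk bias with a nonoverlapping gene set, controlling for UMI count. Use published priming genes, since ecmA and ecmB are barely expressed during growth. The expectation is greater bias around M/S and early G2.

Meanwhile, score mitotic and replication modules from your orthologs, dictyBase annotations and any existing Dictyostelium signatures. That is your fallback if synchrony fails twice or sequencing would take over a month.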